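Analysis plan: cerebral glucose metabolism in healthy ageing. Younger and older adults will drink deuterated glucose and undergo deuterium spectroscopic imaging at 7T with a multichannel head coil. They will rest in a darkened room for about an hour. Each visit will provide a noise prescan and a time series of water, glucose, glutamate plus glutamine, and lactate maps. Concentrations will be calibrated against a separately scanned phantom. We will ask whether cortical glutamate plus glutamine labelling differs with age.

All deuterium data will be acquired with the magnet room lighting switched off at its main circuit breaker. Lighting can add receive noise at about 46 MHz, and cutting it at the breaker reduces that noise. Darkening the room at the wall switch probably leaves some behind, which our weak metabolite signals can ill afford.

Before enrolment, facilities staff will identify the breaker and everything it supplies. We will obtain permission to operate it and confirm that oxygen monitoring, ventilation, the intercom and emergency lighting remain available.

At each visit, the operator will warn the participant about the darkness, close the RF door and turn the breaker off, even if the lamps are already out. After confirming that the participant can still be monitored, the operator will acquire the noise prescan and all images. Power will be restored before the participant is brought out.

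The phantom will also be scanned with the breaker off. This is a precaution, since our calibration assumes similar noise covariance in phantom and participant.

Any amendment allowing the wall switch will require a local check. With a phantom loaded, session equipment running, the RF door shut and gain and bandwidth fixed, we will record deuterium noise without transmitting. We will interleave three recordings each of lights on, wall switch off and breaker off, then compare every channel's noise standard deviation and spectrum. An advantage for the breaker beyond repeat scatter will rule out the amendment. Matching off states without interference will permit it. Interference in all states will prompt inspection of other equipment and shielding.

The evidence comes from one room and head coil, and neither the cause nor the impact on concentration estimates is established. We will therefore assume no particular gain in precision, and will use the breaker in both age groups unless the wall switch passes this check.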